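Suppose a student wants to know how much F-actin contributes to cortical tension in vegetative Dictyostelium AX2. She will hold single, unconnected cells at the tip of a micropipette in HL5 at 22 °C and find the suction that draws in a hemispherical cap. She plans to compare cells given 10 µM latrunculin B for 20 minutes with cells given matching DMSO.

**1. What is the standard approach, and when does it fail?**

Latrunculin B is routinely used to remove actin-based structures. It fails as a nanotube-free control in vegetative AX2 cells, where 10 µM makes the tubes more than ten times as common. An experiment that relies on it to disconnect neighbors therefore needs a different inhibitor.

**2. Does that failure affect this measurement?**

It does not. Each measured cell is single and unconnected, and the readout is the mechanics of its own cortex. Latrunculin B does disassemble cortical F-actin, so it performs the job she needs. She has no reason to change drugs or count tubes.

**3. How should she obtain and interpret the result?**

She should calculate tension as T = ΔP / [2(1/Rp − 1/Rc)], where ΔP is the suction at which the cap's length equals the pipette radius, Rp is that radius, and Rc is the radius of the cell outside the pipette. She should keep latrunculin B as planned and take the drop from the DMSO value as the F-actin-dependent part of cortical tension.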